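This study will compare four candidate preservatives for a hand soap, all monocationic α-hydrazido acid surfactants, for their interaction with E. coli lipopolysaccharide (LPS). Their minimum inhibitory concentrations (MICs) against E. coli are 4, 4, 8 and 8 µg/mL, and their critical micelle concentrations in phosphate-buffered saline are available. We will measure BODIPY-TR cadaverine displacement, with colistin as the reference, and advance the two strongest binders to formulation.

Dose selection. Each candidate will first be titrated in twofold steps from one eighth to four times its MIC, with and without LPS. Fluorescence with such surfactants rises to about the MIC and then falls, by amounts that differ between close analogues, so a shared high dose could advance the wrong pair. The critical micelle concentration will not serve as a ceiling, since the decline can appear at half that value.

Decision rules. A curve that rises or plateaus, with a flat LPS-free signal, will be used in full. If it falls only with LPS, we will use doses below the peak. If it also falls without LPS, we will lower the doses or adopt another binding assay.

Calculation. Response will be 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref additionally contains 60 µg/mL colistin. Falling points will be reported but excluded from fits, and no peak will count as saturation.

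Selection. We will advance the two candidates with the highest responses at matched molar concentrations on the rising portions of all four curves.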